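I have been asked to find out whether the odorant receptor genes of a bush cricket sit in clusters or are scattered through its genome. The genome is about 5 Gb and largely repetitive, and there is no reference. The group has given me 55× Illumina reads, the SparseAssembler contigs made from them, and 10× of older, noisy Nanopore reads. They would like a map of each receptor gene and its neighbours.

Contigs like these arise when a short-read assembler stops at repeats, merges their copies into overly deep pieces, and turns errors into shallow scraps. Gene neighbourhoods need long sequences, so I will use DBG2OLC, which overlaps long reads through shared contigs. If I supply everything, collapsed repeats will link unrelated reads, and a fragmented cluster could look like scattered genes.

I will therefore plot contig depth against length first and find the single-copy band where the long contigs lie. I will keep those over 300 bp and within roughly 0.5 to 1.5 times its centre, testing a lower floor because heterozygous and X-linked sequence can be half as deep. Losing most contigs is acceptable, since the long reads still carry that sequence.

The benefit is known from only one inbred species, so I will compare N50 and total length with an otherwise identical unfiltered run. After consensus and polishing, I will check BUSCO and read mapping before locating receptors. Genes near contig ends will have their neighbourhoods marked as unresolved.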